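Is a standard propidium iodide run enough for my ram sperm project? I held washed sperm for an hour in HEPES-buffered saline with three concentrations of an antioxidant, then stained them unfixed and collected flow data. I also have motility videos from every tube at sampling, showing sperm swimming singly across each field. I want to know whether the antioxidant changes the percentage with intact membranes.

Yes, you can analyze the files you have.

Unfixed staining becomes misleading when moving sperm bind together by their heads, typically during capacitation with albumin, bicarbonate and calcium. The cytometer gate then rejects clusters full of living cells, and the dead are overrepresented. Those samples need a fixable dye, fixation and dispersal. Your videos show individual swimmers in every tube at the time you sampled, so that source of bias is absent, and the extra processing would have nothing to correct.

Select sperm by forward and side scatter, exclude debris and occasional doublets, and place the fluorescence boundary between the negative and positive populations, ideally using a killed control. Keep those settings across doses. Percent intact is 100 times the number of propidium iodide-negative sperm divided by all gated sperm.

Compare concentrations within each ejaculate, accounting for repeated collections from the same ram. Show total motility alongside, and don't worry if integrity is somewhat higher, because a sperm can stop swimming while its membrane remains sound.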